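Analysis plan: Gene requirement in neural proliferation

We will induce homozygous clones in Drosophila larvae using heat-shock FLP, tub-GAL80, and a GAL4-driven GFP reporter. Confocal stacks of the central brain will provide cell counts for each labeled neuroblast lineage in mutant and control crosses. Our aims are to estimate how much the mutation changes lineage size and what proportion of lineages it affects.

GFP alone will not define mutants, because these neuroblasts can heritably silence intact GAL80 and become labeled while still heterozygous. We will stain for the gene product, assign genotype blind to size, analyze verified mutants, and report verification failures. Normal appearance will never justify exclusion.

We will count neuroblast clones per lobe, including empty lobes, in matched unshocked siblings (b) and induced larvae (m), giving a false fraction f ≈ b/m. If staining fails, we will present (observed − f × control)/(1 − f) beside the raw mean, assuming normal heterozygotes and background unchanged by induction.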